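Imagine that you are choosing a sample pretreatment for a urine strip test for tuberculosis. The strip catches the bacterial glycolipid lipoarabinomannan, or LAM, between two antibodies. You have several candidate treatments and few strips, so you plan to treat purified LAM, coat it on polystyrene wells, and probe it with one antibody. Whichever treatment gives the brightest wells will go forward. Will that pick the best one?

A coated well lights up only when antigen both stays on the plastic and binds the antibody. Your strip holds antigen with an antibody, so the two formats can rank treatments differently.

Take deacylation. It sharply reduces the signal from the antibody CS35 on directly coated LAM. Yet it lets purified, culture-derived M. tuberculosis LAM saturate a CS35/A194-01 sandwich ELISA in buffer at some 8- to 10-fold lower concentration. If the favored account is right, base clears esters off the epitopes while removing the fatty acids that hold LAM to plastic. Your screen could throw out a useful candidate.

Your strip will benefit only if that gain carries over to its antibodies, its format and urine. So treat LAM with 0.25 N NaOH, neutralize, desalt, and match it to a mock-treated portion by recovered carbohydrate. Titrate both in urine on the strips themselves, and compare detection limits. Adopt the step only if it helps there and then on real patient specimens, whose LAM may carry different amounts of ester.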